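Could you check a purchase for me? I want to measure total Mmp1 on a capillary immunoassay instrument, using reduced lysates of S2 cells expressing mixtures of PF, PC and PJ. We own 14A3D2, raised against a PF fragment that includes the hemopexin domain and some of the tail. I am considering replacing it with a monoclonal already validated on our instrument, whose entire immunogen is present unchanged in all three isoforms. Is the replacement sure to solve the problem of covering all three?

Yes, for isoform coverage it is. Every isoform contains the replacement's whole immunogen, so splicing cannot remove its binding site.

With your present antibody, expressed protein can look absent. Although originally catalogued against the shared hemopexin domain, 14A3D2 misses PJ, while detecting PC as well as the immunizing PF. This is established for conventional reducing blots and fixed-cell staining of overexpressed, tagged proteins. In capillaries, treat it as a serious risk: a shift toward PJ could read as a fall in total Mmp1.

Start by grouping your constructs by protein sequence, remembering that anything labelled PD or PG is the same protein as PF. Spend a few minutes aligning each group with the replacement's full immunogen range to document the complete matches.

If you also want to use 14A3D2 on this instrument, run separately expressed, tagged isoforms with both it and a tag antibody. Alignment cannot settle partial matches, and a tag-only peak marks a missed isoform.

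For total Mmp1, buy the replacement, find its linear range, and sum the isoform peaks.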